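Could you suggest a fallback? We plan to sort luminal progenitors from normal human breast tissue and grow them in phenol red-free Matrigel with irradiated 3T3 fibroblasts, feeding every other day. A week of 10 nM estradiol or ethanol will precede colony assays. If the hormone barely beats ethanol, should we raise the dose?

Look first at your baseline, which contains living support cells. When something included as background moves the readout in the treatment's direction, the difference between arms can shrink. Geochemists meet this when they subtract fresh crushed rock's extractable material from weathered rock's. Crushing probably makes the fresh rock reactive, so weathering products are underestimated.

Your ethanol wells may likewise be stimulated already, in which case a useful dose would look feeble. Irradiated fibroblasts alone can nearly double progenitor frequency. That is probably why estradiol can add only about 13% with them, yet give roughly twofold without. Labs' results are mixed, so check whether your vehicle wells rise well above the sorted input.

Before changing the dose, remove the fibroblasts. Seed 50,000 progenitors on 50 µL of Matrigel, a density at which they can persist alone, piloting survival if they are uncultured. Establish them for seven days with pituitary extract, then treat for seven without it. Keep feeders for the colony assay.

To confirm signaling, hormone-deprive spare gels for 48 hours, then measure PGR, GREB1, H19 and ESR1 after 24 hours of treatment, and perhaps on day seven. PGR usually rises, but flat PGR and TFF1 alone are no reason to discard a culture.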